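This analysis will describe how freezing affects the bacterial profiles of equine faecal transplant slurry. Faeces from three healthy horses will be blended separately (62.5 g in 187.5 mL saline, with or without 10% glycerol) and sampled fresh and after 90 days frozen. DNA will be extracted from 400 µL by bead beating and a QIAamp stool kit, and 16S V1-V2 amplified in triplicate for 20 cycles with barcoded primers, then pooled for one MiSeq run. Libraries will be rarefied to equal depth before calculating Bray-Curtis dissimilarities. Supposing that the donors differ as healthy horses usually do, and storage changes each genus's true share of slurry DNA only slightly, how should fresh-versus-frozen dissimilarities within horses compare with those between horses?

Bray-Curtis dissimilarity reflects differences in relative abundance, so the comparison depends on how far storage moves the DNA profile relative to the differences among donors. Healthy horses share many major taxa but carry them in individual proportions, with clearer differences at finer taxonomic resolution. Storage is assumed here to shift the true shares only slightly.

One possible distortion is bacterial DNA from the extraction kit or PCR reagents, especially if fresh and frozen samples are extracted with different lots. However, the slurry is about one quarter faeces, so 400 µL contains roughly 100 mg. As a rough estimate, that supplies a billion or more bacterial cells, against perhaps hundreds to tens of thousands of contaminating 16S copies per extraction. Contaminants would need to reach at least several percent of reads to rival donor differences. Even with poor DNA recovery they should fall short by orders of magnitude, and 20 cycles is a modest amplification suited to abundant template.

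Sampling noise is more noticeable. Fibrous slurry is not perfectly uniform, and rarefied libraries catch different subsets of the many rare equine taxa, so even two fresh aliquots would have a dissimilarity above zero. Blending, pooled triplicate PCRs and a single run limit this background, which should remain below donor differences at ordinary MiSeq depths. Primer and lysis biases are largely shared across samples and should not reverse the ordering.

Fresh-versus-frozen dissimilarities within horses should therefore be clearly smaller than dissimilarities between horses, probably lying near the level of technical variation. Samples should cluster by donor, with or without glycerol. This would describe preservation of the DNA profile over 90 days, with bacterial survival being a separate measurement.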